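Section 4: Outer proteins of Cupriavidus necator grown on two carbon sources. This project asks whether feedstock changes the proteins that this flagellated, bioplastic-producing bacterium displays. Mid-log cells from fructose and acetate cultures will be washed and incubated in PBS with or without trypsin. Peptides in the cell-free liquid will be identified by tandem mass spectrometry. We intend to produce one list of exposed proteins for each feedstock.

Treatment will start at 2 µg/mL trypsin for 15 minutes at 37°C. After cell removal, treated and control supernatants will both receive fresh trypsin for about 20 hours.

The decisive step will be to classify identifications as surface-anchored, secreted or cytoplasmic before any comparison. Simple subtraction assumes that secretion contributes equally to both samples. However, soluble exported proteins such as FlgM can be detected only after protease treatment, even when the control is fully digested. We will report these as showing protease-dependent recovery and exclude them from both surface lists. Their detection will not be read as a fold change or as new synthesis.

Ribosomal proteins and elongation factor Tu will indicate lysis for each feedstock and treatment, and we will check whether secreted hits track them. Missing peptides will not count as evidence of burial.

Support for this pattern is limited and does not cover Cupriavidus. If a conclusion depends on its cause, we will add an intact-protein spike before cell removal, an inactivated-trypsin control, and immunoblots of pellets and supernatants.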